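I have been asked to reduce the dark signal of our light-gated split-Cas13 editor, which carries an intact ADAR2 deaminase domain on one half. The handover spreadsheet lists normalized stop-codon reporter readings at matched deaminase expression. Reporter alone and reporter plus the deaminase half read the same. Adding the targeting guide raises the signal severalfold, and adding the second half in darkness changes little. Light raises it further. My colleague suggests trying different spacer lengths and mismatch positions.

I would put enzyme variants first if an overexpressed hyperactive deaminase were restoring the reporter by itself, since guide changes would then miss most of the leak. That would show up as a raised signal with the deaminase half and no guide. Our wells for that condition sit at baseline, so it is not happening here.

The background arrives with the guide, which makes my colleague's suggestion right. I will keep this deaminase, tile spacer lengths and mismatch positions in light and darkness, and choose the best ratio that preserves sufficient editing.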